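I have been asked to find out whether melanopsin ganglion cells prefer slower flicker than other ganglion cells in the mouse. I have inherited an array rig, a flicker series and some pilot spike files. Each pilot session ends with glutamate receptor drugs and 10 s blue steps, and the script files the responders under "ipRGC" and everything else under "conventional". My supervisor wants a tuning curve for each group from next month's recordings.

My curves depend on those labels. The drug test probably picks mostly M1 cells, leaving perhaps two thirds of putative ipRGCs under "conventional", because weak melanopsin currents may only modulate existing firing. I would be presenting one subtype's tuning as that of the whole class.

I therefore need another classifier before the drugs. After 90 minutes of dark adaptation, I'll interleave melanopsin-high and melanopsin-low spectra, ten 10 s steps each with 80 s dark gaps. They must match for both cone opsins, and both must transiently saturate rods. I'll accept greater firing to the high spectrum in the final 5 s or following 10 s (p < 0.0025), provided the first 0.5 s shows no equivalent rise.

Passing either test will count, since demanding both would discard nearly everyone. I'll also plot blockade-positive and spectral-only cells separately, keeping subtype names provisional.

This hasn't worked consistently across labs, so I'll check it in melanopsin knockouts. False positives would blur my curves, so I'll see whether the conclusion survives stricter thresholds.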